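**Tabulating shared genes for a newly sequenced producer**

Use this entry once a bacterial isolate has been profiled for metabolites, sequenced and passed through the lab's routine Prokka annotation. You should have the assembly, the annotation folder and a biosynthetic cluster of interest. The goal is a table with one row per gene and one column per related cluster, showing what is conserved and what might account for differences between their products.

Prokka produces its gene list by locating RNAs and then, by default, rejecting coding sequences that overlap them on either strand. One dubious tRNA can therefore cost you a whole enzyme gene. How often this happens is unknown.

1. **Supply antiSMASH with unannotated DNA.** Run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir results assembly.fna`. Annotated records bypass gene finding, so their omissions would persist.
2. Treat the relatives likewise wherever DNA is available, keeping curated names and functions. Deposited annotations can have the same fault.
3. Assign rows by protein similarity and gene order, then add Prokka tags by position and strand. Flag unmatched calls, since they reveal disagreements.
4. Follow up each empty cell with tblastn and inspect the expected interval. If a gene-sized gap holds only a tRNA, rerun Prokka with `--cdsrnaolap` to see whether the filter was responsible.
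5. Judge conflicts by conservation, because a complete frame with close homologues in the same position supports the gene.
6. Record present, present with an annotation conflict, disrupted, absent or unresolved. The last keeps sequence that ends early from being read as gene loss.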